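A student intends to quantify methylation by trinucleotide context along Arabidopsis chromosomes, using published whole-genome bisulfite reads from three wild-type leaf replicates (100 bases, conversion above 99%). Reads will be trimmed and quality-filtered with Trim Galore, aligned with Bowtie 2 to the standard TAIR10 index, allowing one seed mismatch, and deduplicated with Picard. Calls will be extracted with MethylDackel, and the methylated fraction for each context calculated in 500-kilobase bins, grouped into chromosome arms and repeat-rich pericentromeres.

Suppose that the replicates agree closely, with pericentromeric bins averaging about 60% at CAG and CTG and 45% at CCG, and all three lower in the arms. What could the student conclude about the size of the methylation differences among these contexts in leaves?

The ordering looks biologically reasonable to me, since CCG is generally less methylated than CAG and CTG in Arabidopsis. But the sizes depend on which reads get counted, so I want to follow a read through the alignment.

Bisulfite turns unmethylated cytosines into thymines, and Bowtie 2 with the standard TAIR10 index treats each conversion as a mismatch. At 36% GC, a 100-base read covers about 18 cytosines, so an unmethylated read carries about 18 mismatches. Default end-to-end scoring tolerates roughly ten at high-quality bases, and allowing one seed mismatch does not raise that limit. Even heavily methylated regions lose many reads, because most cytosines are in CHH contexts and remain largely unmethylated. The reads that survive will be unusually methylated or poor in cytosines.

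Could this cancel out when I compare contexts? I can't assume so. Selection acts on whole reads, and the resulting shift depends on each context's starting level and the methylation of its neighbours. With most reads probably lost, the distortion could rival the 15-point gap. Ordinary ambiguity in repeats worries me much less, since mapping-quality filters handle much of it. MethylDackel cannot recover rejected reads, and it also expects alignments that preserve bisulfite strand information. High conversion offers no protection, and the replicates will agree because they share the same bias.

I don't think the student could conclude anything reliable about the size of the differences. The 60% and 45% values are probably inflated, and neither their gap, their ratio nor the contrast with the arms can be taken as the leaf's true value, even if the ordering survives. The student should look at the mapping rate, which I expect to be very low, then realign with Bismark or bwa-meth against a converted reference, deduplicate and recalculate the bins.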